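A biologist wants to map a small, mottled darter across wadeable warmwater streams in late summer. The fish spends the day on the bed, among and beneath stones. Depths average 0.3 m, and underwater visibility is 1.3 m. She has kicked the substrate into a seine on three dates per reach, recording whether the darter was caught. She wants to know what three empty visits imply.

Let ψ be occupancy and p be per-visit detection. Three independent blanks arise through absence, with probability 1 − ψ, or through repeated misses, with probability ψ(1 − p)³. A blank reach is therefore occupied with probability ψ(1 − p)³ / [1 − ψ + ψ(1 − p)³].

Changing gear helps only if it raises p. Snorkeling often does so at this clarity for minnows and bass swimming in the open. This darter hides among stones, so no such gain can be assumed. She should keep seining, estimate ψ and p with an occupancy model, and revisit reaches where presence remains plausible.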